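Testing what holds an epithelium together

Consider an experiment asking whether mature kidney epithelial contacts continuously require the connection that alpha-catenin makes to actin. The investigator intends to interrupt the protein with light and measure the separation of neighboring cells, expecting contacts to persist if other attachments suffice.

A hasty verdict of "dispensable" could describe a connection that was never broken or never pulled. In fibroblast talin, strong violet illumination of PhoCl inserts leaves cells spread, yet gentle blue pulses on AsLOV2-Zdk2 collapse many in tens of seconds.

Join differently colored alpha-catenin fragments through this pair, choosing V416L. Because the protein differs, check in null cells that the joint holds in darkness and opens under weak 458 nm pulses. Expose a light-insensitive version equally. Judge the contact only after confirming release by color separation and stretching the sheet.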